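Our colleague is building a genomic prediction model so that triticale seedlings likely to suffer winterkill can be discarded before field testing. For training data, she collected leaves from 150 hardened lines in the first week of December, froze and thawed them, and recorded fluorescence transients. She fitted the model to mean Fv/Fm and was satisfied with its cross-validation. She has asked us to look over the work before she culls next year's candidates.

Cross-validation shows only that markers predict her December readings. Leaves that have just hardened are weak guides to survival, so the model could consistently discard hardy seedlings.

The main repair is to phenotype again toward the end of winter, after sustained natural frost and before new growth, using about ten unblemished leaves per line. They should be bagged with ice, taken from 0 to −18 °C in darkness, held four hours and warmed to 2 °C, at 1.5 °C hourly each way. Readings follow 30 minutes of darkness at room temperature.

She should replace Fv/Fm with trapping, T = Fo(1 − Fo/Fm), electron transport, T(Fm − FJ)/(Fm − Fo), and reaction-center densities, R = T(FJ − Fo)/[4(F300 − Fo)] and R × Fm/Fo. F300 and FJ are the signals at 300 µs and 2 ms.

Before retraining, she should confirm that all four correlate inversely with dissipation, Fo − T, across line means. Any other pattern argues for a later harvest. Support for this diagnostic is still limited, so she should test regrowth of frozen plants from both predicted extremes before culling.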